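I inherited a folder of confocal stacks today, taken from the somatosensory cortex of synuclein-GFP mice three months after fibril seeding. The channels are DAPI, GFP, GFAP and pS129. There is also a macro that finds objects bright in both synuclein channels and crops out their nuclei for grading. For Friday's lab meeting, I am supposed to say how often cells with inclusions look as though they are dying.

That macro needs changing. The few inclusions without pS129 often sit in pyknotic cells, so its overlap rule would undercount death. I will select intense, compact or flame-shaped GFP with the antibody channel off, grade the nuclei, and only then record pS129. Each mouse's pyknotic fraction will include every GFP-defined host, and splitting it by pS129 will show how much the rule matters here. I will also report GFAP-positive hosts separately. Astrocytes may carry most inclusions this late, and because they can last months while affected neurons last roughly a week, pooling could conceal neuronal death.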